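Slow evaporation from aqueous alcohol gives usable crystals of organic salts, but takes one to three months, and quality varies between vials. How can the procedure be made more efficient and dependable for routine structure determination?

I would switch to vapour diffusion and add seeding. Diffusion usually gives crystals in days, while seeding removes the random nucleation that makes vials differ.

1. Estimate solubility with a few milligrams, then start near saturation. Much of your wait probably goes on removing excess solvent, and as the alcohol leaves first, many salts actually become more soluble.
2. Dissolve 5 to 10 mg in about 0.5 mL of methanol or ethanol and filter into a clean vial.
3. Stand it, uncapped, in a closed jar containing 3 mL of antisolvent. Try diethyl ether, ethyl acetate and acetone in parallel, at a steady temperature. For salts that need water, use acetone or isopropanol.
4. Crush an existing crystal in mother liquor and transfer a trace on a hair into just saturated solution.
5. Inspect after one, three and seven days, and keep crystals wet until mounting. About 0.1 mm is usually enough.

Showers of tiny crystals call for dilution or fewer seeds, and oils for slower diffusion or another antisolvent.

For salts much more soluble hot, cool a saturated solution from 50 °C overnight in a Dewar instead. If only aqueous alcohol works, evaporate seeded 100 µL portions. Check the unit cell after changing conditions, since you may get a different solvate or polymorph.

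Faster growth also limits hydrolysis. Over weeks in wet solvent, even an aryl CF3 para to an NH in a basic salt can occasionally become CO2H, so keep the liquor for mass spectrometry in case a structure disagrees with your formula.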